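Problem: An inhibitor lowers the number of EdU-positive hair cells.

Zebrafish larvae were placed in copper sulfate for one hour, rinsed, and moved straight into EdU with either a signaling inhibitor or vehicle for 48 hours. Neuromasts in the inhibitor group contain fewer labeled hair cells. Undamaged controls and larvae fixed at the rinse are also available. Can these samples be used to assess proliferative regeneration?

Yes, score them as usual. Starting EdU at washout can miss the response after a day-long injury, such as 24 hours of gentamicin, probably because precursors replicate their DNA before the label arrives. That calls for EdU during the damage. Your copper treatment lasted one hour, so the proliferative peak, about 12 to 21 hours later, fell well within the labeling period.

Average labeled hair cells per larva, confirm that damaged vehicle controls exceed undamaged ones, and compare inhibitor with vehicle. A deficit can reflect less division or poorer survival of new cells.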